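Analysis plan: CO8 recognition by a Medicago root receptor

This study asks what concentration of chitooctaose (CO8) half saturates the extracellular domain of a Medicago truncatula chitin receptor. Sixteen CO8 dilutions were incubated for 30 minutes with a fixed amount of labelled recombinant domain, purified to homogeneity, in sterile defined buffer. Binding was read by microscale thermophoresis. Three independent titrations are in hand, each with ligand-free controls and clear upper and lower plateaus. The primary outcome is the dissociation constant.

We will fit a standard binding curve, taking the added CO8 as the total ligand concentration. That assumption fails around living roots, whose chitinases can destroy roughly half of a CO8 dose in 10 minutes. Sensitivity assays on such tissue call for acetazolamide both before and during exposure. These mixtures contain only purified receptor domain and ligand in buffer, so there is no source of chitinase, and no inhibitor series or decay adjustment is needed.

Signals will be expressed as changes from the ligand-free control. Capillaries showing aggregation or adsorption will be excluded before fitting, and all exclusions will be listed. Each titration will then be fitted to a one-site model, with the unbound signal, bound signal and dissociation constant left free. We will use the quadratic form, which accounts for ligand taken up by binding, and examine residuals for systematic departures.

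We will report the three estimates, their geometric mean and its 95% confidence interval. The result will be described as the affinity of the isolated domain in this buffer.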